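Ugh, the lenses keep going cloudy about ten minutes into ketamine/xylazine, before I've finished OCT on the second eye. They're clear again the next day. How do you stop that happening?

Keep both corneas covered from the moment the mouse goes down, especially the eye that's waiting. This is the familiar reversible anesthetic cataract, driven mainly by evaporation: blinking stops, the eyes protrude, and water loss through the cornea clouds the lens. Cooling and xylazine make it worse.

For the next session, I'd do the following:

1. Dilate while the mouse is awake. Give 1% tropicamide 5 to 10 minutes beforehand, and have the scan settings and file names ready before you inject.
2. Put a clear gel, such as 0.3% hypromellose, on both eyes as soon as the mouse stops moving. Save petrolatum ointment for recovery because it blurs the scan.
3. Leave the second eye under a thick layer of gel, ideally with a contact lens or a small piece of plastic wrap on top. Check that the holder doesn't wipe it off.
4. Keep body temperature near 37°C, with heat in the induction cage as well as on the stage, and shield the mouse from drafts.
5. Just before scanning each eye, wick off excess gel from the corner, then fit a mouse contact lens or apply saline every minute or so. Replace the gel when you finish.
6. Anesthetize one mouse at a time, and get the essential scans from both eyes before any extras.

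If the lenses still cloud in a warm mouse with covered eyes, the anesthetic is the next suspect. Switch to isoflurane at about 1.5% by nose cone, which usually causes less clouding, though you may see more eye drift and still need gel. If you must use injectables, ask your vet about reducing the xylazine.

Once a lens has clouded, rewetting and warming can help, but often too slowly to rescue that session, so recover the mouse and rescan another day. Alternate which eye goes first between animals, too, so that any remaining haze doesn't masquerade as a treatment effect.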